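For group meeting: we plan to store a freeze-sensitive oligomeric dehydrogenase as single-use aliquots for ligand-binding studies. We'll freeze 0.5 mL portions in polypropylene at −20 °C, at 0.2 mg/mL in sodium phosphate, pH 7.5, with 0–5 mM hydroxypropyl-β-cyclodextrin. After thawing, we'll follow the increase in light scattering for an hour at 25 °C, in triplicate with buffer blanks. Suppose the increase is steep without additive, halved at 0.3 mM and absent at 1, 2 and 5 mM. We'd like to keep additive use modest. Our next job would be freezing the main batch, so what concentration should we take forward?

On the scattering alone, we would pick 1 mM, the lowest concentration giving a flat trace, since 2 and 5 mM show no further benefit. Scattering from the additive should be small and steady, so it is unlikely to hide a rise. Could most of the protein have aggregated before we began reading? The damaging step is freezing, and our measurement starts afterwards. An additive that only slowed the growth of existing clumps would give the same halving at 0.3 mM and the same plateau, so the traces don't tell us how much enzyme remains dissolved.

The size of that gap has to be determined experimentally and can't be calculated. Other people's findings are limited and vary with the protein. Submillimolar cyclodextrin sometimes helps, but a dilute enzyme frozen in phosphate can be almost wholly precipitated behind a flat trace and need many tens of millimolar to stay soluble.

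Given that risk, we should hold the main batch and choose by soluble recovery. We'll freeze a series reaching about 100 mM, ultracentrifuge briefly after thawing, and measure the protein left in solution against a never-frozen sample. We'll take forward the lowest concentration giving essentially full recovery, provided the enzyme also retains activity.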